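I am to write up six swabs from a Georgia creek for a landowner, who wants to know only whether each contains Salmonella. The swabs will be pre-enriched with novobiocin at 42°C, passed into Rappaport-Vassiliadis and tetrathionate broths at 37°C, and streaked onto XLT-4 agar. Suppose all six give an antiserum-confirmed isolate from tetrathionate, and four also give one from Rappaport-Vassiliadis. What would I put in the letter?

The natural first move is to call a swab positive if either broth yields a confirmed isolate, and here that is right. With southeastern US creek swabs cultured this way, the two broths together do miss some Salmonella, so I would streak the pre-enrichment straight onto XLT-4 whenever both came up empty. But every one of these swabs would already have its isolate, and the landowner asks only about presence. Another plate could change none of the answers. I will report all six as positive.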